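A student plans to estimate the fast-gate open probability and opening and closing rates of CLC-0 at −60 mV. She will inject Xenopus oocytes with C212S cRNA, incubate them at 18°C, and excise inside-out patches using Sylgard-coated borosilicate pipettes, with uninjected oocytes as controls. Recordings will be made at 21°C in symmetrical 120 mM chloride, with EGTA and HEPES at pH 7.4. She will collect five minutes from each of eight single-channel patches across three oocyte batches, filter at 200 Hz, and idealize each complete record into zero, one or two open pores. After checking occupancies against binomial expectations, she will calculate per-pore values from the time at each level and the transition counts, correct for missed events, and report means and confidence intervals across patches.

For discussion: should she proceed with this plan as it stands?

CLC-0 has two pores with independent fast gates, plus a slow common gate that shuts both together. Idealizing complete records would ordinarily be hazardous, because long common closures would be counted as time with both fast gates closed, lowering the apparent open probability and opening rate. Here, however, the C212S substitution essentially removes slow gating while leaving fast gating largely intact. Any substantial residual closures would appear as excess occupancy of the zero level in the planned binomial check.

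The solutions and materials could also influence the result. Chloride promotes fast-gate opening as well as carrying current, and protons affect gating too, but both are held at defined levels. EGTA chelates calcium and so suppresses the oocyte's calcium-activated chloride channels, while its binding of trace metals is harmless here. HEPES at ordinary concentrations is unlikely to produce block resembling fast-gate closures, and cured Sylgard lowers pipette noise with no evident route to altering the gate. Uninjected oocytes and the characteristic two equal current steps provide further protection against endogenous channels.

Filtering deserves a numerical check. A 200 Hz filter gives a dead time of roughly one millisecond, whereas dwell times at this voltage and temperature should be roughly ten to several tens of milliseconds. A modest fraction of events will be lost, which is the circumstance in which missed-event correction works well. Steps of roughly half a picoampere should be resolvable at that bandwidth. Five minutes should contain thousands of transitions, making a hidden second channel very unlikely. The rate calculation is also sound, since per-pore values follow from dividing opening or closing counts by the total time that individual pores spend closed or open.

She should proceed as planned. The most serious risk, contamination by slow gating, is addressed by the construct and checked in the analysis, and the remaining risks appear small. Confidence is fairly high that the estimates will describe the fast gate of C212S under these recording conditions.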